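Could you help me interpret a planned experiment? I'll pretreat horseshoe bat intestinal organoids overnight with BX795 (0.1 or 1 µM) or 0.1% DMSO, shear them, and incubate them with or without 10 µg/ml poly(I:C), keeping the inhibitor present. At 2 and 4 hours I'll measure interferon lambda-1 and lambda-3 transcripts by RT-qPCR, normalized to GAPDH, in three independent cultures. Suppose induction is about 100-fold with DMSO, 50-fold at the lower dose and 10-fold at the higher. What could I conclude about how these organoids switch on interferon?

Poly(I:C) is sensed by TLR3 or by RIG-I and MDA5, and these routes converge on TBK1 and IKKε, which activate IRF3. BX795 inhibits both kinases, so twofold and tenfold reductions at these doses fit the expected pharmacology.

Overnight treatment could instead lower the response by damaging cells. However, dead cells contribute little intact RNA, and GAPDH normalization largely corrects for cell loss. Toxicity would have to remove 90% of the response in the surviving cells, which is unlikely at 1 µM without visible deterioration or reduced RNA yield. Normal morphology and similar GAPDH Ct values from equal amounts of culture would make it a minor concern.

BX795 also inhibits other kinases, including PDK1. This limits how firmly the target can be named, but partial suppression at 0.1 µM and the known role of TBK1/IKKε favor the intended mechanism.

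The result would therefore support the conclusion that these organoids induce interferon lambda-1 and lambda-3 transcripts largely through a BX795-sensitive pathway, most likely the conserved TBK1/IKKε–IRF3 route. It would not identify the sensor or distinguish the two kinases, and the remaining tenfold induction could simply reflect incomplete inhibition.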